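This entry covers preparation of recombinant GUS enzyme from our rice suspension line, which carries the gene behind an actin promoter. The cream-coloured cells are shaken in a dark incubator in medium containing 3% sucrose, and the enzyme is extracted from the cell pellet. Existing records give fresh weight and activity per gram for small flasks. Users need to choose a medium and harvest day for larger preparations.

Most people would keep the usual sucrose medium and run a harvest time course, and that is correct here. Sugar is a concern in illuminated Physcomitrella expressing from the actin5 promoter, where 1% glucose or sucrose can remove most of the product within three weeks. That moss can feed itself by photosynthesis. These rice cells grow in darkness and depend on the sucrose for carbon and energy.

1. Prepare the standard medium with 3% sucrose, because withholding it would starve the cells.
2. Start at least three large flasks at the usual inoculum density and fill fraction, so that they are reasonably comparable with the small ones.
3. Record fresh weight and GUS activity every two or three days into stationary phase, since the peak may shift with vessel size.
4. Multiply activity per gram by the fresh weight of the whole culture. This gives the total enzyme available for purification.
5. Collect future batches on the day that total is highest, keeping the medium as it is.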